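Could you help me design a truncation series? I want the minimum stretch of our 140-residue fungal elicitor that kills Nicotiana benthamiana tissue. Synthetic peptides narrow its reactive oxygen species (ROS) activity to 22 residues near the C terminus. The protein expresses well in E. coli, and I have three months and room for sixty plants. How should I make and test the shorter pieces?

Any search for a minimum assumes that activity disappears because you have removed something essential. Very small pieces can also stop working for reasons of presentation, probably instability or a failure to hold their conformation, and this needn't affect every response equally.

It would be natural to carry on with synthetic peptides, since they work for ROS. However, in at least one fungal family, ROS-active peptides can leave tissue alive even though the same residues kill when joined to a carrier. You could keep adding residues to recover death and report a minimum that is much too long.

I would make the pieces in E. coli behind an N-terminal His tag and maltose-binding protein (MBP). Include the 22-residue core, the core with four native residues on either side, and stepwise truncations. Purify them on nickel resin and don't remove the MBP.

Choose the dose from a full-length dilution series of roughly 1 nM to 1.5 µM. If half-maximal death falls near 20 nM, 1 µM is reasonable for every fusion. Give each leaf identically purified MBP and the full-length fusion, and include your free core to see whether format matters. Score on days two to five in three independent experiments.

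Accept a truncation as inactive only when its fusion repeatedly looks like MBP, a longer fusion kills, and its mass shows that the insert is intact. Then report two minima with their doses, one for ROS by peptide and one for death by fusion.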